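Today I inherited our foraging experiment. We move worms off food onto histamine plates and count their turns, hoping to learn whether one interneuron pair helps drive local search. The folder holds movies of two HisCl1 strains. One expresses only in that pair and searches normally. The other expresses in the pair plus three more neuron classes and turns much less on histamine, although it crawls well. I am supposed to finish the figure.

Calling the pair irrelevant would be premature, because the other classes might sustain searching in its absence. The strain with the defect gives me something to rescue, so I will build on it. I will drive sense and antisense HisCl1 RNA with a promoter that overlaps it only in the pair, checking for spread with a matching reporter knockdown. If turning recovers on histamine, I can say the pair contributes to the search circuit. I have no direct evidence of compensation in this behavior, and the narrow strain might just silence weakly.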